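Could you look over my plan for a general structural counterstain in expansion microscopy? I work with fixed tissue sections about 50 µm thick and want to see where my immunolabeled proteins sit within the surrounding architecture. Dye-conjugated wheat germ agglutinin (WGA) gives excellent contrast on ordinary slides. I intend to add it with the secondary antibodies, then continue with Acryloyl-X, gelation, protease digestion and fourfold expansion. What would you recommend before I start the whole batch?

Acryloyl-X ties proteins to the gel through their amines, and WGA offers few lysines. Your antibodies should anchor adequately, but expect much of the lectin to wash out despite its excellent contrast. Build the counterstain this way instead, treating the amounts as starting values.

1. Permeabilize gently, incubate at least overnight in 5–20 µg/mL biotinylated WGA, and rinse well.
2. Apply 10–20 µg/mL acrylamide-modified streptavidin overnight and rinse. This is the essential step, since streptavidin then polymerizes into the network and marks where WGA was. Exclude free biotin, which would occupy its remaining sites.
3. With immunolabeling complete, carry out your usual anchoring, gelation and digestion.
4. Remove the protease, soak overnight in about 1 µM biotin-coupled fluorophore, rinse and expand. Late addition protects the dye from polymerization damage.

Not every group sees the same benefit, so first run this beside your original stain and a WGA-free control. Inspect the full depth, because labeling may reach only a few tens of micrometers. A dark center calls for longer incubations or thinner sections.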